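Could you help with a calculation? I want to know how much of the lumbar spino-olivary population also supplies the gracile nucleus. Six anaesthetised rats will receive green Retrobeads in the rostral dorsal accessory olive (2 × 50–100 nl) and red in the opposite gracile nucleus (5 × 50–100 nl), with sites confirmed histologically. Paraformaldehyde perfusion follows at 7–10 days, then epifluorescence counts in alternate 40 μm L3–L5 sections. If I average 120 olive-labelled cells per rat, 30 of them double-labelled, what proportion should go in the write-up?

Let's start with the denominator. We want the share of spino-olivary cells that also reach the gracile nucleus, so we divide double-labelled cells by all green cells, giving 30 out of 120. Counting alternate sections reduces both numbers equally. The sides also fit, because the spino-olivary pathway mostly crosses while the gracile projection stays ipsilateral, so both injections sample the same half of the cord.

Now we should ask whether one colour could be transported or seen less well. The cord lies roughly 7–10 cm from the injections, and retrograde transport runs at several centimetres a day or more. Beads should arrive within a few days and then persist, so 7–10 days leaves ample margin for both. A soma can hold a great many beads, making competition for space implausible. Green is usually harder to see against autofluorescence, but missing green cells removes them from numerator and denominator alike. If we missed a fifth, we would have 24 out of 96, which is the same fraction. Missing red matters more, but red is generally the easier label to see. Even a 10% miss rate would only move the true value to about 28%, and we would need to miss half to conceal a true 50%.

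We should also consider coverage, since beads stay near the injection and only label axons that reach it. The gracile nucleus receives 250–500 nl over five sites, compared with 100–200 nl in the olive. That is substantial for a nucleus of roughly a cubic millimetre or less, and with the histology confirming placement, a modest undercount is more likely than a large one.

We should write that about 25% of labelled L3–L5 neurons projecting to the rostral dorsal accessory olive were also labelled from the gracile nucleus. Give the mean and spread of the six individual percentages, noting that incomplete tracer uptake makes this a somewhat conservative estimate.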